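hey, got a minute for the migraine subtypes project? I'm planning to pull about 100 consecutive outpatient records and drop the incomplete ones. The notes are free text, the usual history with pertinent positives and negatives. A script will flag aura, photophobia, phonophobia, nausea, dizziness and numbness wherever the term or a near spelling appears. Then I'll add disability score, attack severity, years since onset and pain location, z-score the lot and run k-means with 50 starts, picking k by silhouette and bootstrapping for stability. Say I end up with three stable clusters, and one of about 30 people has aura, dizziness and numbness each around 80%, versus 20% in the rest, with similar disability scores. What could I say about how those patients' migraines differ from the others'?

A term-matching script detects that a symptom was mentioned, so "no aura, denies dizziness or numbness" gets the same three flags as a patient who has them all. Occasional typos would only add noise, but your notes routinely include pertinent negatives, and those three are just what clinicians tend to rule out together. That could easily create a whole cluster, and bootstrapping would find it stable because documentation habits are consistent.

So you couldn't yet say that their migraines differ at all. Those 30 could be people with aura, people whose clinician carefully recorded its absence, or a mixture. Similar disability scores don't separate those possibilities.

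With only about 100 records, I'd read them and code each symptom as present, denied or not mentioned, or add negation handling and check it by hand. Start with the flagged sentences in that cluster, and see whether they share an author or template. Then recluster. If the group survives on affirmed symptoms, you have a candidate subtype worth describing.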